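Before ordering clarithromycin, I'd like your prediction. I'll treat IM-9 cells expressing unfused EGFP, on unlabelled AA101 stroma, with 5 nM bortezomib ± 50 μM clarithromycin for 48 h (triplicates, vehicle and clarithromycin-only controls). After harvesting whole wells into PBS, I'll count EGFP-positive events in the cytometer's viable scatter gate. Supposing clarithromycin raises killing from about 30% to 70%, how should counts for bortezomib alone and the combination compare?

Your count would understate killing if dead IM-9 cells stayed both green and inside the viable gate. However, unfused EGFP is soluble and leaks out once the membrane fails, and dying cells shrink and shift in scatter. Some early apoptotic cells will still be counted, but that stage is brief relative to 48 hours, so they are unlikely to obscure a 40-point difference. The stroma is excluded because it isn't green. Counting equal fractions of each well, expect bortezomib alone to leave about 70% of the vehicle count and the combination about 30%, so the combination should give a little under half as many events as bortezomib alone.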